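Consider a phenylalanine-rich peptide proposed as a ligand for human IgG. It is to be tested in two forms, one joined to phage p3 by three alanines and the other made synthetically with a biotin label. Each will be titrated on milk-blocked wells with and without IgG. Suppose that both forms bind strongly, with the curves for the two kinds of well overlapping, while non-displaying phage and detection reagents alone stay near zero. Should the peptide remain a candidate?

Start from what contributes to each reading. A milk-only well reports assay background plus binding to the blocked surface. An IgG well reports roughly those contributions plus any recognition of IgG. Selectivity should therefore appear as a positive difference, calculated as IgG signal minus milk-only signal, across unsaturated dilutions.

Next ask what could obscure that difference. In standard pIT2, the 27-residue His/myc linker can raise a hydrophobic peptide's binding to milk-blocked wells. Rejecting a peptide from that construct alone would be premature, and it would deserve retesting on three alanines.

This peptide is already on three alanines, and its synthetic form has no phage attached at all. Neither carries the long linker or its His and myc tags, so these cannot account for the result.

The ordinary calculation therefore applies. For each form, subtract the reagent blank, average the replicates, and compare the difference between well types with the replicate scatter at each dilution. Overlapping curves give a difference near zero, while the quiet controls argue against a general assay fault. Reject the peptide as nonspecific.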